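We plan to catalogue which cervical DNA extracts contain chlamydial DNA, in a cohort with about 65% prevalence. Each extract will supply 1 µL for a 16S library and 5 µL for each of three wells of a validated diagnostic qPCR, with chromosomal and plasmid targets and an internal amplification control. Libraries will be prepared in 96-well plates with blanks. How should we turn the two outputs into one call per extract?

Inhibition is the obvious fear with negative PCRs, but your internal control will reveal it.

At this prevalence I would often hesitate to let a sensitive test overrule a weaker one. Chlamydial reads in test-negative women can be missed infections, probably because the diagnostic swab collected less than the sequenced one. That explanation needs the two assays to receive different material.

Yours draw from the same tube, and that tube is what you are classifying. The qPCR gets fifteen times as much of it, so an extract with enough chlamydial DNA to show up in a mixed 16S library should amplify readily. Here the comparison of detection limits holds.

Make the call from the qPCR, under its validated criteria. Handle stray reads from extracts with three valid negative wells through your ordinary contamination filtering, and list those extracts as negative.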